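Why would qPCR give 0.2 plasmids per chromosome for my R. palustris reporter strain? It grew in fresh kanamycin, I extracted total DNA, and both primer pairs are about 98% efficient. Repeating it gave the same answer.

The likeliest explanation is that most of your cells really have lost the plasmid. Kanamycin can maintain one R. palustris construct but fail with another origin or cargo, possibly because it kills slowly. Growth therefore doesn't prove carriage, and a minority carrying several copies could easily average 0.2.

I'd check these in order:

1. Test for loss by plating dilutions without antibiotic, then checking 20 to 30 colonies by PCR and patching onto kanamycin, alongside wild type. If plasmid-negative colonies resist kanamycin while wild type doesn't, you have spontaneous mutants. Restart from a verified colony and keep cultures short.
2. If loss is confirmed, change the marker before raising the dose, which may only slow growth. In CGA009, use gentamicin at 300 µg/mL. For other strains or phototrophic growth, its advantage is less certain, so compare how quickly and irreversibly each drug stops wild type. Repeat the qPCR on the rebuilt construct under your assay conditions.
3. If nearly all colonies carry it, suspect the template. Supercoiled plasmid can amplify poorly in early cycles despite good efficiency, and genomic preps can recover it unevenly. Digest with an enzyme that cuts outside both amplicons, and compare with a boiled cell lysate.
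4. Check the calibration, because equal efficiencies don't guarantee equal Cq values per copy. Use a linear standard carrying both amplicons, and a single-copy chromosomal target near the terminus, since origin-proximal genes are overrepresented in growing cells.

If the reporter is fluorescent, microscopy could reveal a mixed population today. Should loss persist on gentamicin, switch to a stabilised vector or integrate the reporter before trusting any expression measurements.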